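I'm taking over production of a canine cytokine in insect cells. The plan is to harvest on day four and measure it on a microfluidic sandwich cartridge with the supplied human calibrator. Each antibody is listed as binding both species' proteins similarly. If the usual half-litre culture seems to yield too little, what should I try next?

The measurement crosses from one relative to another. Anything that recognises a small patch can mistake an altered patch for missing material. I remember that PCR screens miss some members of a Listeria clone because their marker gene is gone, probably deleted by mobile elements.

My canine protein could be the overlooked relative, even with both epitopes present, and I'd be scaling up needlessly.

Plate sandwiches can err about fourfold between variants that each antibody binds alike, possibly because capture distorts the remote detection site. Linearity doesn't reveal it. For cartridges I can only suspect this, so I'll purify some canine protein from these cells, quantify it by A280, and run it beside the human calibrator in medium. I'll enlarge the culture only if the yield stays low against the canine curve.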